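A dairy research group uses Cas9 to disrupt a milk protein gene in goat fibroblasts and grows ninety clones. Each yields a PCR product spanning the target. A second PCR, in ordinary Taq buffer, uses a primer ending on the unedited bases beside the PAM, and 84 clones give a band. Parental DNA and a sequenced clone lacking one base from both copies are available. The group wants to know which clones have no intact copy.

Question 1: Must all 84 clones retain an intact copy?

No. At the customary 1.5 mM MgCl₂, Taq can extend a primer mispaired over a small indel, so clones edited on both copies can produce bands too.

Question 2: How can the group make a band trustworthy?

They should run parental DNA and the one-base mutant through both an annealing gradient and a magnesium series of 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM, with dNTPs held at 200 µM. Hotter annealing sometimes suffices at 16–30 cycles, but findings conflict across labs, making this local check essential. Around 0.8–1.0 mM, discrimination can survive 40–45 cycles. The right setting lies just above where parental DNA fails, amplifies it in triplicate and leaves the mutant negative.

Question 3: How should the repeated screen be read?

A clone with an outer product but no selective band is a candidate, to be sequenced for frameshifts. A mixed clone containing only about 1% wild type may remain positive, which diluting parental into mutant DNA will test.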